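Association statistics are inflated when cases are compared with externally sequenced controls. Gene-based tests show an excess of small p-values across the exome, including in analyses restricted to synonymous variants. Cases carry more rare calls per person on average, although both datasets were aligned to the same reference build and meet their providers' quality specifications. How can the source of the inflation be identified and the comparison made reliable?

The likeliest source is a difference in coverage or variant calling, followed by ancestry mismatch. Synonymous inflation points to systematic bias, and a shared reference build does not make rare variants equally detectable. I would work in this order:

1. Compare rare synonymous counts per person. Differences concentrated in poorly covered exons suggest capture effects, excess singletons with low allele balance suggest artefacts, and differences that track principal components suggest ancestry.
2. Reprocess both datasets through one pipeline, ideally from reads, and genotype them jointly. Remove contaminated samples, duplicates and close relatives.
3. Keep only shared target bases covered at 10x or more in at least 90% of each group.
4. Apply identical filters, starting with depth of at least 10, genotype quality of at least 20 and heterozygous allele balance of 0.25 to 0.75. Drop sites with differential missingness and difficult repeats, and assess indels separately.
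5. Match ancestry using joint principal components and include them as covariates. If controls greatly outnumber cases, use SAIGE-GENE+ or Firth burden tests.

Repeat the synonymous analysis after each step, aiming for similar counts and a diagonal QQ plot. The step that helps most identifies the main source.

A batch covariate cannot help when batch equals case status. If inflation persists, find controls sequenced with the same kit and platform, or sequence some alongside your cases. Inspect the reads behind any surviving hits.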